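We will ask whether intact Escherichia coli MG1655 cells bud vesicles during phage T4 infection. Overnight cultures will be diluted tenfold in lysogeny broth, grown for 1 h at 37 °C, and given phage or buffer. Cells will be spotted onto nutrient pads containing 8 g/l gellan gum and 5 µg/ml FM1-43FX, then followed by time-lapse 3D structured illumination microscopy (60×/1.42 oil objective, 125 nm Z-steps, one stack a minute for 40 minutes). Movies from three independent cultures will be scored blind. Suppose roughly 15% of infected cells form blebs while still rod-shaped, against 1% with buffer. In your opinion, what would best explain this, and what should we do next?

FM1-43FX fluoresces when it inserts into lipid, and in E. coli it mainly labels the outer membrane. Structured illumination resolves roughly 120 nm laterally, so it can show larger blebs growing from a cell, while the time series shows whether they appear before lysis. That order matters, because fragments of a burst cell can also reseal into vesicles.

An inserted dye and forty image stacks could stress the envelope, so it is reasonable to ask whether the observation creates the blebs. However, the buffer cells sit on the same pads and receive the same dye and light, and only 1% of them bleb. To account for 15%, imaging would have to be nearly harmless alone yet cause extensive blebbing after infection, which would itself require the phage to have altered the cells. Dye and light are therefore a poor explanation for the difference, and blind scoring across three cultures makes observer bias or one odd culture unlikely too.

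The best explanation is that T4 infection causes a subset of cells to bleb while they still retain their shape. Plausibly, phage attachment and penetration, or early damage to the peptidoglycan by lysis proteins, loosens the connections between the wall and outer membrane, allowing the membrane to bulge outwards. The frequencies alone do not distinguish these routes.

Next, follow individual blebs in the existing movies, recording when they appear, whether they detach, and how long the parent cell persists. Detachment from a cell that remains a rod would directly demonstrate budding. Blebs within minutes of adsorption would favour entry damage, whereas blebs just before bursting would favour the lysis machinery. Then repeat the experiment with a cytoplasmic fluorescent protein to establish whether budding cells retain their contents, and use electron microscopy to see whether the vesicles have one membrane or two.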